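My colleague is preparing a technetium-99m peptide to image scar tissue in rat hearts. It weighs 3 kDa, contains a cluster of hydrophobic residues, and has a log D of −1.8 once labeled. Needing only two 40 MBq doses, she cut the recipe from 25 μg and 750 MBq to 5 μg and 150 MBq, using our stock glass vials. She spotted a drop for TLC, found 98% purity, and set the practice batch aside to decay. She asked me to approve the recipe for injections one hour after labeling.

I would hold approval until she has emptied a vial and measured what comes out. Her reduction preserves the ratio of activity to peptide, but it offers the same glass wall a fifth as much material. Hydrophobic residues can bind there even when the whole complex strongly prefers water. TLC on a drop says nothing about that bound fraction.

For 5 μg in untreated glass, she should provisionally expect less than a fifth back. Usable activity is the product of starting activity, recovery, purity and decay factor, so 150 × 0.2 × 0.98 × 0.89 gives only 26 MBq. That would not cover one rat. The allowance is based on sparse evidence, and these steps will replace it with her own value.

First, she should obtain silanized vials and label 5, 15 and 25 μg with the intended volume and heating, including a stock vial for comparison.

Second, she should withdraw each batch as she would for dosing and put the liquid and the vial separately in the dose calibrator. Withdrawn activity, corrected for decay and divided by starting activity, is her recovery. She should not presume that silanized glass releases everything.

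Third, she should favor taking two doses from a larger batch. The original 25 μg is 8.3 nmol, and 750 MBq divided by that is 90 GBq/μmol, exactly as in her small recipe. Each rat would receive the same peptide mass.

Fourth, she should establish the useful molar activity range by biodistribution, logging the mass per animal, before considering any removal of unlabeled peptide. Tumor tracers can perform best with moderate carrier, and she will have to learn whether this holds in cardiac scar.

Finally, she should confirm at full scale that the chosen recipe repeatedly supplies over 80 MBq at injection time. If the stock vials prove to release nearly everything, they can stay.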